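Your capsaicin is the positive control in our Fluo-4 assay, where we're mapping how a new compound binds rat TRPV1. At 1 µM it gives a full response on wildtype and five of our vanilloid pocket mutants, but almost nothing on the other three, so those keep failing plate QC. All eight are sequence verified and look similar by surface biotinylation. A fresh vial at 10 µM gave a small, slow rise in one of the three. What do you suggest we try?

Those three mutants have most likely lost capsaicin sensitivity, since capsaicin binds the pocket you mutated. Full responses elsewhere show that the reagent works, and the slow rise at 10 µM fits a large loss of potency.

Switch to the activator least affected by your mutations, even if it is much weaker on wildtype. I'd try 2-APB at 100 to 300 µM, with pH 5.5 buffer as a second check, since neither relies on the same contacts as capsaicin. Pilot both on wildtype and the three mutants, as wildtype potency won't tell you which holds up. Include untransfected cells, because 2-APB affects calcium handling, and acid can activate endogenous channels and alter the dye signal. If the mutants respond, use that stimulus for QC across all constructs. Check that it plateaus on each before using it for normalization. Ionomycin at the end confirms loading, but not channel function.

Then run capsaicin up to about 100 µM, with matched DMSO and untransfected controls, to estimate the shifts. Without a plateau, treat the EC50 as a lower bound. If a mutant responds to nothing, test heat or strong depolarization by patch clamp before interpreting it, as it may have a general gating defect.

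These three could be your most informative mutants. If your compound is an agonist, compare its potency shifts with capsaicin's. If it is an antagonist, test it against the alternative stimulus, first confirming that it blocks that response in wildtype.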